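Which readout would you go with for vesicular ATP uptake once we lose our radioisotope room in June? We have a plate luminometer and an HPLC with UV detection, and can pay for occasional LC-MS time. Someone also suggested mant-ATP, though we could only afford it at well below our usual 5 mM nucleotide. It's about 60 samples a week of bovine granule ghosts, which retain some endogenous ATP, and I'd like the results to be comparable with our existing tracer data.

I'd use luciferase on the plate luminometer and validate it against your tracer before June. It handles 60 samples cheaply and lets you keep 5 mM ATP. However, it measures net content, whereas tracer also reports exchange with endogenous ATP, so the numbers may differ.

Keep your incubation unchanged, then remove external ATP with cold Sephadex G-50 spin columns or your usual filtration and washes. Extract with about 1% trichloroacetic acid, dilute at least twentyfold in Tris-acetate at pH 7.8, and read against standards in the same matrix. Spike a few samples to check recovery.

Subtract a matched zero-time sample on ice, which covers endogenous ATP and carryover, and include a control with 5 µM FCCP to define gradient-driven uptake. Washing matters most, since just 10 nL of your medium contains 50 pmol of ATP. If endogenous ATP swamps the increase, try another lysis and resealing cycle, then check that the ghosts still acidify.

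The other options have narrower uses.

- LC-MS with stable isotope labelled ATP, spiked into your 5 mM unlabelled ATP, is the closest match to your tracer data. Use it for key comparisons, or batch frozen extracts as your main readout if net uptake proves too small.
- HPLC at about 260 nm is better when you need ADP and AMP too, but it is slower, less sensitive and has the same endogenous background.
- I'd skip mant-ATP, because the tag may alter transport and the lower concentration would break comparability. Lowering ATP also lowers the chloride optimum for uptake, so your usual buffer could become inhibitory. Retitrate chloride if you ever change the nucleotide concentration.

While you still have the room, run both assays on three independent preparations, with a time course and your main inhibitor. A consistent relationship lets you link the datasets. If tracer accumulates while ATP content barely rises, exchange or hydrolysis is probably contributing, and I'd move to LC-MS.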